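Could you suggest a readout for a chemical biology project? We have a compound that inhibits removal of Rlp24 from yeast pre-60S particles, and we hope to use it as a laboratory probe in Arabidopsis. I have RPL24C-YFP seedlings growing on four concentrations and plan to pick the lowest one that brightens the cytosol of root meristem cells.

Choose the dose with YFP-NOG1-1. Arabidopsis RPL24C-YFP is already strongly cytosolic, and genetically blocking its release dims that signal, so your rule could reject an effective compound. NOG1-1 starts out nucleolar and, judging from yeast, leaves particles only after RPL24C. Look for a rise in its background-subtracted mean cytosolic intensity over solvent controls, using identical settings. Run a time course, since a drug may act faster than a knockout. Then verify your chosen dose by mass spectrometry of cytosolic 60S fractions, which should show extra RPL24C, NOG1-1 and BUD20.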